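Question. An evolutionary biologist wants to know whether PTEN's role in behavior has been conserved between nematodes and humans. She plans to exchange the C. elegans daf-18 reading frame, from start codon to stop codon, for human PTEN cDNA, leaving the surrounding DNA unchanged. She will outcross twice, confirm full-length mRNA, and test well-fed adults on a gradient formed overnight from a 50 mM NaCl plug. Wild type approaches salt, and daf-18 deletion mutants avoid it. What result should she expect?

Model answer. The experiment judges a protein's ability through just one expression design. Any such test asks two things at once: whether the protein can do the task, and whether the construct supplies enough of it. Failure of either gives the mutant phenotype, and detecting a transcript cannot separate them.

Her design leaves PTEN between the daf-18 promoter and the daf-18 3′ UTR. Principle says only that this might fail, but for this particular combination the outcome is known. She should expect full-length mRNA and animals that avoid salt like the deletion mutant. Insufficient protein is a plausible, unproven explanation. She could easily report that the function has diverged, and she would be wrong.

A single copy of human PTEN restores salt preference toward wild type when the locus reads native promoter, GFP::T2A, in-frame PTEN with a stop codon, and unc-54 3′ UTR, with the selection cassette left downstream. She should adopt this entire arrangement, because the benefit has not been traced to any one component. She should then compare it with wild type and a matched null on the same day, treating plates as replicates and allowing for partial rescue. To attribute that rescue to PTEN's activity, she should also put inactive PTEN-G129E in the identical layout, where it should resemble the null.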